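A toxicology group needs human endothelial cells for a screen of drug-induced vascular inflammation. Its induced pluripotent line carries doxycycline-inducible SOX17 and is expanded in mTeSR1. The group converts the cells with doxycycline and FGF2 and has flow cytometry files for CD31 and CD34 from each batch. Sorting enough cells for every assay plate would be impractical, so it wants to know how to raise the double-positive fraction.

The double-positive fraction records how many cells answered the induction. That depends on the signal and on the state of the cells receiving it, which reflects their previous growth medium. Dose titrations vary only the signal, and the FGF2 benefit levels off near 25 ng/mL. The remaining lever therefore lies before day 0. Growth in albumin-free E8 can raise purity from around six cells in ten to around nine.

Move the line into E8 for several passages before banking or converting, taking three as a starting point. On day 0, change to Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline, and induce for at least four to five days. On day 2, replate at lower density and add 25–50 ng/mL FGF2 until harvest. Measure CD31/CD34 and VE-cadherin on days 5–8.

The advantage rests on one embryonic line, so convert an mTeSR1 culture alongside, with identical induction and harvest days. Before screening, confirm that TNF-α induces ICAM1.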